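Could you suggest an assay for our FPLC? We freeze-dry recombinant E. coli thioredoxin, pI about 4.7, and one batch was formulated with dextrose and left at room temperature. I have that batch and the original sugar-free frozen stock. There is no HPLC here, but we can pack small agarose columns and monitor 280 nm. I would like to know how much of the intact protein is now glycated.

Pack boronate agarose and load in just 100 mM ammonium acetate, pH 8.6, leaving out magnesium and sodium chloride. Resin protocols often specify 250 mM plus magnesium, which can make an acidic protein adsorb nonspecifically and be counted as glycated. The leaner buffer can still hold most of the true adduct.

Gel-filter both samples first. Use your frozen stock to tune the salt, stepping downward until its binding is minimal or repeat runs begin to disagree, and stay at the last reliable level. Run the dextrose batch at every step too. This matters because the starting recipe rests on a single enzyme on an HPLC packing, and agarose may differ.

Wash to baseline, then switch to buffer containing 400 mM sorbitol. Weaker eluent can undercount, so verify that a stronger one adds no area. After blank subtraction, divide the eluted area by the sum of the eluted and unbound areas, and quote the stock's value too.

Send both pools for intact mass analysis, looking for escaped +162 Da adducts and for retained protein that lacks sugar.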